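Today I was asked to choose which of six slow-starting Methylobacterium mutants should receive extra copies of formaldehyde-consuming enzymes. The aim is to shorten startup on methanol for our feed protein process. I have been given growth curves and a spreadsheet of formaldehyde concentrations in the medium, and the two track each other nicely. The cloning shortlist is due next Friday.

Ordinarily I would pick the highest medium readings, but that could select healthy cells that simply shed formaldehyde and have no buildup to relieve. Tracking the lag does not exclude this. Before cloning, I will restart all six beside wild type at OD600 0.2 and sample every two to three hours. I need colony counts and Purpald readings from drained, bead-beaten pellets, converted to amount per cell volume. Strains combining internal excess with declining survival go first. That evidence is only correlative, so I will test whether one construct shortens startup before building more.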